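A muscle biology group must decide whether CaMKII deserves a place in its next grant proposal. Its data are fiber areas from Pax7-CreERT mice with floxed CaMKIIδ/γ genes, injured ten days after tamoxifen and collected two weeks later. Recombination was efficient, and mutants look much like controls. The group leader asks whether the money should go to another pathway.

Fiber growth responds to protein. After deletion, a starting amount P₀ falls to roughly P = P₀ × 2^(−t/h) × 2^(−n), given elapsed time t, half-life h and n divisions. In quiescence n = 0, and h appears long: preliminary evidence has CaMKII lasting three months or more. Waiting therefore achieves little, whereas five divisions would leave about 3%.

These data thus cannot justify dropping CaMKII. Force division by injuring all groups, allow eight weeks of repair, and confirm depletion by blotting a parallel cohort's myoblasts. Then reinjure, and base the funding decision on fiber areas 14 days later.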